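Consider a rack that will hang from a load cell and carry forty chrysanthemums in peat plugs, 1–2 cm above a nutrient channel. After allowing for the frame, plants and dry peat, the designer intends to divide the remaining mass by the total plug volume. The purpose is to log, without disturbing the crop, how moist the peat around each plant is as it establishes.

Start with what the instrument sums. If each of N plugs has volume V in cubic centimetres, and together they hold W grams of water, the logged percentage is 100W/(NV). That is their mean. It describes an individual plug only when the plugs are alike.

Next consider how water arrives. A plug receiving nothing from roots, splash or watering dries. After several days roots cross the gap, some separately and some clinging together, so the plugs no longer share one kind of connection.

Could a bundle lift water that far? Assume that the space between its roots behaves as a fully wettable tube of radius r. The upward pull of surface tension, 2πrγ, balances the weight of the water column, πr²hρg, where γ is surface tension, ρ is density and g is gravitational acceleration. The rise is therefore h = 2γ/(ρgr), or about 15/r with both lengths in millimetres. A radius of 0.5 mm gives 30 mm, enough to span the gap. Because the tube is an assumption, this supports wicking as a likely mechanism without proving it.

Uneven wetness itself is known in 'Euro' grown in 5 cm compressed peat cubes over stirred solution at 75–95% humidity. Values run from below 30% in new transplants to above 70% with bundles, although age or simple root contact could also explain the difference. That is reason to check this rack.

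Now divide the plugs into those with no immersed roots, separate roots and continuous wet bundles. With fractions f and mean water contents m, the reading becomes f₁m₁ + f₂m₂ + f₃m₃. One number cannot recover those terms, so they must be measured.

Obtain the fractions by inspecting roots in place, since lifting can create bundles, and note gap and plug height. Obtain each m from spares as 100 × grams lost on oven drying / V, soon after transplanting and after establishment. Use the load cell for total water, and describe the plants' conditions with each class's f, m and age.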